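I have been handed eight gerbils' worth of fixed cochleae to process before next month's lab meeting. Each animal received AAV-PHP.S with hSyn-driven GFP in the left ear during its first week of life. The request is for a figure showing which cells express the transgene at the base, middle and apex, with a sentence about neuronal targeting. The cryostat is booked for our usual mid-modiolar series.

A quick cryostat series could have me writing "neuron-specific" when most inner hair cells are green too. The hSyn promoter does not exclude them after this kind of injection, and thin mid-modiolar cuts catch too few to judge. I will instead decalcify and cut 220 µm vibratome sections perpendicular to the modiolus, keeping rows of hair cells beside the neurons that innervate them. After staining for GFP, calretinin and parvalbumin, I will clear the tissue and count positive and total cells of both types in confocal stacks from every turn. My sentence about targeting can wait for those counts.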